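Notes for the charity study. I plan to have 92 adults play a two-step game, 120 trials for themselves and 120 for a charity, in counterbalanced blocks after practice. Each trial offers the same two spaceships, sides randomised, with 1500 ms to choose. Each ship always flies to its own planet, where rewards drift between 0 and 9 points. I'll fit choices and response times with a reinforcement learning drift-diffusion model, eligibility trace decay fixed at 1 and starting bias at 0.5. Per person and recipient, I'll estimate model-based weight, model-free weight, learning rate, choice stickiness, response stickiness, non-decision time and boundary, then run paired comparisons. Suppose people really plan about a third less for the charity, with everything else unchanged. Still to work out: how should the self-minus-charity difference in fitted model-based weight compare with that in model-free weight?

The fit will not show a selective drop in model-based weight. With symmetric priors, the two weights should show about the same positive self-minus-charity difference, each taking roughly half the true change. Without such constraints, the split will be arbitrary.

Seven parameters from 120 trials might merely give noisy estimates, which 92 paired comparisons could tolerate. Here, however, the trade-off between the two weights is exact. A ship's model-based value is the learned value of its planet. With the eligibility trace at 1, its model-free value moves towards the same reward, on the same trials, at the same learning rate. Each planet is reached by only one ship, so, given matching starting values, the two values are always identical.

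Drift therefore depends only on the sum of the weights multiplied by one value difference. Response times cannot separate them, since they depend on that same drift, and neither can more trials. If both weights were 1.5 for self and planning fell to 1.0 for charity, the data would reveal only a sum falling from 3.0 to 2.5. A symmetric fit would return about 1.25 for each, falsely suggesting that both systems had weakened.

To measure planning, I need a second pair of ships leading to the same planets. Only the model-based learner carries a reward from one pair over to the other. I'll add that and check parameter recovery by simulation before recruiting.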